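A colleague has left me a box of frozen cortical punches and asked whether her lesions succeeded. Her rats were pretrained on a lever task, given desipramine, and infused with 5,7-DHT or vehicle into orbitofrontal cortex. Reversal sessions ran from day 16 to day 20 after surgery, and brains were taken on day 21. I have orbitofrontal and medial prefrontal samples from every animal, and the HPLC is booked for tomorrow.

Tissue serotonin after a local lesion depends on how long the animal survives, because the raphe cell bodies are mostly spared and the transmitter gradually comes back. In orbitofrontal cortex it can reach control levels in about three months. Had these rats lived that long, a normal reading would tell me little about their state during reversal, and I would want an additional cohort collected at the time of testing.

Her dates settle the matter. The brains came out on day 21, one day after the final session, when a successful lesion should leave only around a fifth of normal serotonin. These samples already represent the period she cares about, so no additional rats are needed.

I will run the ordinary verification, comparing raw orbitofrontal serotonin concentrations between lesioned and vehicle animals and reporting the difference with its confidence interval. Noradrenaline, dopamine and the medial prefrontal punches, each compared with vehicle values, will show how selective the damage was. If orbitofrontal serotonin looks normal, I will have good reason to question the infusions.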